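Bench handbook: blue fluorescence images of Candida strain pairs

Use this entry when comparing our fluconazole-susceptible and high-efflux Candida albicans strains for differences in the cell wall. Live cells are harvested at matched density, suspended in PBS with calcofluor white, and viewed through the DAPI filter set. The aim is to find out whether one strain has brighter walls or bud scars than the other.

Calcofluor binds wall chitin outside the plasma membrane, so PBS is appropriate. Loading in rich medium matters for coumarin-tagged azoles, whose visible accumulation inside cells appears to require growth. A wall stain has no such requirement.

1. Stain both strains in PBS for ten minutes, because binding is rapid even without growth.
2. Rinse in PBS to lower the background from free dye.
3. Photograph at identical, unsaturated settings so that intensities are comparable.
4. Subtract background and average independent cultures to account for variation between preparations.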